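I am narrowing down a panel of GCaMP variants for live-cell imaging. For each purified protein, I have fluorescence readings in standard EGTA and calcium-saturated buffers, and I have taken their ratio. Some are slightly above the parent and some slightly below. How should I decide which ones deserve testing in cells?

Collect one more set of readings before cutting anything. Standard calcium buffers usually omit magnesium, while cytosol has roughly 0.5–1 mM free. Magnesium can make the calcium-free sensor several times brighter with no change at saturation, shrinking its range. Variants one residue apart can be affected very differently, so normalizing to the parent will not cancel the error.

Measure both endpoints at matched protein concentration and cytosolic pH with 1 mM free Mg²⁺, accounting for EGTA binding. Shortlist on that saturated-to-baseline ratio. The supporting evidence is narrow, so let your intended cells settle the final choice.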